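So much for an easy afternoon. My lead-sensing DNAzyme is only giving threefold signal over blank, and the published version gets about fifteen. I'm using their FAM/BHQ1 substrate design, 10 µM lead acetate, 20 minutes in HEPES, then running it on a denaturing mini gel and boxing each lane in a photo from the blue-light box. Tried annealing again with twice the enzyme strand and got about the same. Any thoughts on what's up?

My bet is the gel readout. BHQ1 can lose most of its quenching during denaturing PAGE, probably through chemical modification, so intact substrate glows in your blank and whole-lane boxes count it. To check, read the reaction and blank in a plate reader or qPCR machine on FAM settings, subtracting buffer alone. Otherwise, box only the faster-running product band. Use an unsaturated RAW image and subtract local background, since blue-light photos have high background and nonlinear intensity.

If it is still threefold, check the bands:

- Product in the blank suggests degraded substrate or contaminating metal. Run substrate alone, replacing it if cleaved and replacing the buffer if not.
- Little product with lead suggests precipitated lead. Make fresh stock in slightly acidified water, and match the published pH and salt.

An alkali-cleaved, neutralised substrate sample shows the best ratio your setup can report. A bright full-length band alone is no reason to replace the substrate.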